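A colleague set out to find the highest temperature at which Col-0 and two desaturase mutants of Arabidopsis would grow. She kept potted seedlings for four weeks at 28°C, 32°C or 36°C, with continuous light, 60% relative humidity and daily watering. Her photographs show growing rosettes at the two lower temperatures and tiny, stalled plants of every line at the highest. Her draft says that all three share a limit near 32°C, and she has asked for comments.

The humidity stayed at 60% while the temperature climbed. At 36°C, that gives a vapor pressure deficit of about 2.4 kPa, roughly twice the drying power of an ordinary 22°C chamber. Seedlings probably cannot draw water fast enough to keep up, however wet the pots are. With at least 80% humidity, wild type can grow vegetatively for about a month at 36°C, although it is sterile. Her limit could therefore be about 4°C too low, and any difference between the lines above 32°C would be hidden.

She should repeat the 36°C treatment at 80% or more, verified throughout by a logger beside the rosettes. If that takes a humidifier or vented covers, she should recheck the temperature afterward. Seedlings should spend seven days at 17°C before transfer and then be scored for new leaves over 25–30 days.

Because the exact humidity requirement is poorly established, a parallel set at 60% is worthwhile. A mutant can be called heat sensitive if it fails in humid air where Col-0 keeps growing.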